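A fluorescent fusion is supposed to report a protein's address in a living cell. In budding yeast, however, many internal proteins joined to mTagBFP2 sometimes also outline the plasma membrane. The cause is unknown, and an untagged strain won't expose the error. Repeating the observation with GFP on several days can.

The general feature is that a clear signal may depend on the label chosen, while passing a control that merely leaves the label out.

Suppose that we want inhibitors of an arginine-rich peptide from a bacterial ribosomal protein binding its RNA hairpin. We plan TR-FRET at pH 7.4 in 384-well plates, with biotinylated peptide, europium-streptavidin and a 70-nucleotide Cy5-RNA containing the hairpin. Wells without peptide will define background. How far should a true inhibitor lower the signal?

This plan also trusts one labelled version, although attached groups can give a molecule associations that it otherwise lacks. Biotin-streptavidin corresponds to the blue tag, and the no-peptide wells to the untagged strain. The match is one of logic, with no common mechanism implied.

A similar pair, Tat peptide and TAR RNA, gives bright but largely nonspecific signal with streptavidin on either partner. We should therefore suspect that a true inhibitor will lower our signal only slightly and be missed, though this pair may behave differently.

Settle the matter before optimising brightness. Mutating either binding site should bring the 665/615 nm ratio toward background, and unlabelled wild-type partners should compete while mutants should not. If streptavidin passes, keep it. Otherwise, try the design that gives Tat-TAR a weaker but displaceable signal: FLAG-tagged peptide and a short Cy5 hairpin, near 50 nM each, with 2.5 nM europium anti-FLAG. Put that version through the same tests before screening.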